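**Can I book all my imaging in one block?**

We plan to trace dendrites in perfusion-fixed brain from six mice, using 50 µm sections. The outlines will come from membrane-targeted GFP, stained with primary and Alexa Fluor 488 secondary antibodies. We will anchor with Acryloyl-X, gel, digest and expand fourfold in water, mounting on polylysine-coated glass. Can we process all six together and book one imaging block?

**Best answer**

Most people would worry about gels drifting during long stacks, but your polylysine coating takes care of that.

Your stain does have to survive digestion and washing, which carry away poorly attached material. That requires enough amines for Acryloyl-X to tie it to the gel. Wheat germ agglutinin (WGA), another outline stain, has few lysines, which is probably why it can start bright and largely wash out. Labs differ on this, so WGA users should check retention and plan on biotinylated WGA, acrylamide-modified streptavidin before gelation, and a biotin-coupled dye afterwards.

Your dye, however, is on antibodies, which generally anchor adequately and keep roughly half their signal. Use the ordinary protocol, process the six together, and book the block. Set exposures on the first expanded gel, allowing for the usual 64-fold dilution.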